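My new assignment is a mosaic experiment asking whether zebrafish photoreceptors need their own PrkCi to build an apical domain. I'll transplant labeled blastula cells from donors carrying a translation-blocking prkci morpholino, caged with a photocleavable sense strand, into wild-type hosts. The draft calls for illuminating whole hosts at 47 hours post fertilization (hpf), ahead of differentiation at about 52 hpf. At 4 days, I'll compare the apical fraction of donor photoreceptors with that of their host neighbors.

The 47 hpf exposure is what catches my eye. With this reagent, light at about 42 hpf or later seems to leave hardly any phenotype, though that is bench experience and hasn't been rigorously confirmed. I could mistake normal donor cells for rescue by their neighbors.

I'll move the exposure to 30 hpf, where uncaging cuts the apical fraction by more than half, and run it for a minimum of 20 minutes, since anything briefer is unvalidated. That knockdown also costs roughly three rods in four. Small grafts could leave me very few, so I need plenty of hosts. Adding prkcz morpholino is out, as the pair leaves almost no rods.

For controls, I'll raise unirradiated chimeras in case the cage leaks, plus injected, ungrafted siblings with and without UV. At 4 days, those siblings will tell me whether the timing worked: the exposed ones should have smaller apical domains, undisturbed layers and a scorable number of photoreceptors. I'll also stain for PrkCi before believing any normal-looking graft.

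If early exposure leaves too few donor cells, my next job is a depletion test. That means UV at 30 or 42 hpf, with pigment either suppressed or left alone, and staining after 10 and 22 hours next to unirradiated embryos. Sluggish loss at either starting age, seen in both sets, would argue for a long interval. Late loss restricted to unpigmented fish would send me to fix the illumination. Fast loss with defects only in the early set would point toward a role before differentiation. I don't yet know which to expect.

Only if loss is sluggish will I compare 24, 30, 36 and 42 hpf for the latest effective exposure, and whether that helps is an open question.

I'm changing the draft to 30 hpf and transplanting extra hosts.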